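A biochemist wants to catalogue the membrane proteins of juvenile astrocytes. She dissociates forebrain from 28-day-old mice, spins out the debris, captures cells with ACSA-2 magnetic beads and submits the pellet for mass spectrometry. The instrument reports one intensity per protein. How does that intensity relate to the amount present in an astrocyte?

Intensity sums contributions from every captured cell. Capture depends on ATP1B2, which some O4-positive oligodendroglia probably share, so they can form a third of the pellet. Bead-bearing cells would bind another column too. Separation therefore requires a second marker, used while astrocytes are still unlabelled.

It follows that she should add anti-O4 beads first, run a magnetic column, and perform ACSA-2 selection on the flow-through and washes. The astrocyte share should climb from around 60% to around 85%. Support for these estimates is slim, so she should stain depleted and undepleted portions for both markers.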